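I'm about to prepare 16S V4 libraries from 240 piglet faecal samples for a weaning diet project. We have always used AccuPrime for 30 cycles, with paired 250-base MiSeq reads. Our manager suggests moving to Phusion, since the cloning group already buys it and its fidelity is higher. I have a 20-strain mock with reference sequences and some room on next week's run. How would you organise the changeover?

Keep AccuPrime until you have compared chimera formation. Phusion may roughly halve raw base errors yet make several times more chimeras, which arise when incomplete products prime on related templates. That would be a poor trade, because denoising removes about nine-tenths of base errors while callers overlook many chimeras. Evidence for this ranking is narrow and tied to buffer and cycling conditions, so test it next week.

1. Amplify the mock and a few piglet extracts with both enzymes at 20, 25 and 30 cycles. KAPA HiFi is also worth including, but watch for low yield and primer dimers.
2. Generate all two-parent chimeras from the mock references. Flag reads at least three bases closer to one of these than to any single reference.
3. Calculate the chimera percentage as 100 × flagged reads / total reads.
4. Measure base errors in the unflagged reads, before and after denoising.
5. Check what fraction of flagged reads your usual caller catches.

Decide on chimeras, denoised errors and usable yield. Use the fewest cycles that give enough library, and set a new quality baseline if anything changes.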